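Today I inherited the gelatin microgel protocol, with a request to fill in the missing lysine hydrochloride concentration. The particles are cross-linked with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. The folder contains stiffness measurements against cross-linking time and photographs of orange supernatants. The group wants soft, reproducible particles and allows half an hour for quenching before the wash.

My instinct is to flood them, but 200 mM lysine hydrochloride also means 200 mM chloride. That salt could make it slower than 20 mM, and final color won't tell me about speed.

I'll follow particle-free solutions at 437 nm with 20, 50, 100, 150 and 200 mM, holding pH constant. Another tube gets 50 mM plus 150 mM NaCl to see whether salt alone delays coloration. I'll rank doses by their 30-minute absorbance divided by the high doses' common next-day value. I expect roughly 50 mM to win, but that guess is thinly supported, so my curves decide.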